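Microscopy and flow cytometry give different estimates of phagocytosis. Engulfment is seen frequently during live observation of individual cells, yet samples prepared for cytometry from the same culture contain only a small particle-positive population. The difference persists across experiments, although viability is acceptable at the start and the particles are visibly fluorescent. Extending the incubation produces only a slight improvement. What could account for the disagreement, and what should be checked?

My best bet is that the phagocytic cells are being lost during preparation or analysis. The most active cells often adhere most firmly, so they stay in the dish, and loaded cells can also clump or rupture. That would explain why longer incubation barely helps.

The quickest test is to follow one well through the procedure under the microscope. Count total and particle-positive cells before harvesting, then inspect the emptied well, discarded washes, strainer and final suspension. If loaded cells remain attached, use cold PBS with 2 to 5 mM EDTA for 15 minutes, or Accutase, and confirm detachment. Low-attachment plates are the fallback. If they disappear during washing, use fewer spins at about 300 g, polypropylene tubes and buffer containing BSA and EDTA.

If the final suspension still contains plenty of positive cells, look at the gates. Engulfed particles raise side scatter, which can push cells off scale or outside scatter and singlet gates drawn on untreated cells. Plot particle fluorescence against a lineage marker for all events and backgate the double positives. Check that particle spillover into the viability channel isn't getting them excluded as dead. Also run particles alone to confirm that the detector resolves one above cellular autofluorescence. FITC dims in acidic phagosomes, so use a pH-stable label if needed, whereas pHrodo should be read live because fixation removes the acidity it needs.

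If few cells are positive even before harvesting, microscopy is probably overestimating. Active cells attract attention, and particles on top of a cell can look internal. Score at least 200 cells in random fields, using a quench or an antibody stain to identify external particles. Make sure both assays also use the same vessel format and particle dose, because particles settling onto a monolayer make contact differently from those in suspension. If you deliver particles by micropipette for imaging, score a freely mixed sample instead, since held contact may favour engulfment.

If you cannot recover the cells representatively, use automated imaging of the undisturbed wells as your quantitative readout.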